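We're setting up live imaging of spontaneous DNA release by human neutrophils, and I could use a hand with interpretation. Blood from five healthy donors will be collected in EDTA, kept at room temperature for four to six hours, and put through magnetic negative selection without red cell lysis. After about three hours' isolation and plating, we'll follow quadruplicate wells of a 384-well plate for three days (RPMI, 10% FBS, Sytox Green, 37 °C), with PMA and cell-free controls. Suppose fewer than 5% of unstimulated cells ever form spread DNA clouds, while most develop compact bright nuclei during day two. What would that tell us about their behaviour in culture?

It would tell you that unstimulated neutrophils rarely release NET-like DNA in these conditions, and that most die with compact nuclei, as expected for apoptosis followed by secondary necrosis. Sytox enters only after the membrane fails, so day-two staining fits apoptosis beginning earlier.

The blood hold could age the cells a little, but four to six hours at room temperature in EDTA is short beside this time course and would shift it by a few hours at most. Substantial activation would tend to add early clouds, which you scarcely see. With PMA wells showing that the cells can form clouds, the low spontaneous rate is a credible picture of their behaviour.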